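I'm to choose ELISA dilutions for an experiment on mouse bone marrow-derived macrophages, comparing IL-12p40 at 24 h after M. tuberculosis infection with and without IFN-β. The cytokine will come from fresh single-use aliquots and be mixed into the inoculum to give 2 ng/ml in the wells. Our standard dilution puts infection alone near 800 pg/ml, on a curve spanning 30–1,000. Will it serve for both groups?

Potency lost through repeated thawing isn't a concern with single-use aliquots. My choice does rest on predicting which way one signal will push the response to another, and that can depend on how long cells have had the first. With 8–12 h of IFN-β beforehand, these macrophages make more IL-12p40 and TNF-α despite increased IL-10, possibly through priming. That could send my samples off the top of the curve.

But enhancement needs a head start, and interferon carried in the inoculum has none. These are the cells, dose and schedule for which suppression is expected. A drop of about 70% puts treated wells near 240 pg/ml, comfortably in range. I'll use the standard dilution for both groups.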